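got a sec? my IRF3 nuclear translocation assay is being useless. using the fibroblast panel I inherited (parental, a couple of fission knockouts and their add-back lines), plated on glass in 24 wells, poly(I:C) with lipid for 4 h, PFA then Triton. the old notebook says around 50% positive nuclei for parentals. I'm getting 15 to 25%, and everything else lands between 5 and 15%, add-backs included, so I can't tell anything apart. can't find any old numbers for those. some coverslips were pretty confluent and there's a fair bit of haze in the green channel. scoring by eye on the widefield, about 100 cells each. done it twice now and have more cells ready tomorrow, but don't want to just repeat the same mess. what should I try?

I'd suspect poor delivery in confluent cells, with haze hiding positives. Use tomorrow to optimise on parentals.

1. Aim for 50 to 70% confluence. Try 0.5 and 2 µg/ml freshly complexed poly(I:C) at 2, 4 and 6 hours, plus lipid alone.
2. Block in 5% BSA, titrate the primary and include a secondary-only coverslip. If haze persists, switch to far-red.
3. Measure nuclear to cytoplasmic intensity using DAPI masks on 300 or more cells.
4. Blot a parallel well for phospho-IRF3. Strong induction implicates staining, while weak induction calls for fresh reagents, a mycoplasma test and an earlier vial.

Once parentals work, rerun the panel. The add-backs may never have rescued, so if they stay low, verify expression and test fresh knockdowns before blaming fission. If one is stable wild-type Mff, excess phosphorylation at its AMPK site can prevent antiviral rescue, so check phospho-Mff or try transient expression.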